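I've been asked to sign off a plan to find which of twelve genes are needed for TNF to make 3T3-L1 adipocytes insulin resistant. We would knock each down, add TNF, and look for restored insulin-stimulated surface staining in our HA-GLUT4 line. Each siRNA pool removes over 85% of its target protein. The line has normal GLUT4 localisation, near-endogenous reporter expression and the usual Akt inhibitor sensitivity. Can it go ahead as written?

Poor silencing is the obvious worry, but the protein measurements make that a minor one.

What bothers me is that we would watch a proxy whose credentials all come from other kinds of experiment. Behaving normally at rest and under a drug doesn't show that it will follow the original when a gene is depleted.

Our proxy is the HA signal, and tagged GLUT4 with just these credentials can largely miss knockdown effects on the endogenous protein. Nobody knows why. I can't be sure that this extends to rescue from TNF, but if it does, I would clear a gene that really contributes to resistance.

With only twelve genes, I'd rather use parental cells, staining endogenous GLUT4 with LM048, live, cold and without glucose, before fixing. If we keep the reporter, I want about ten known regulators, including Rab10 and Stx16, depleted equally in both lines first, with surface transferrin receptor as a second, endogenous cargo. Reporter responses plotted against parental ones should give a slope near one, with only replicate scatter. A flat GLUT4 slope beside a good receptor slope would implicate the reporter. Any failed rescue that matters gets repeated in parental cells.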